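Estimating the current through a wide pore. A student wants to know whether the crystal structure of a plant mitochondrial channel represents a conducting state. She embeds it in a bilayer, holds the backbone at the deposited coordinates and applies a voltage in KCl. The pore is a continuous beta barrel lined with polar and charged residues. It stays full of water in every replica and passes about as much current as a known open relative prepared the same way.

She can report that this conformation conducts. Backbone restraints give a misleading answer when a hydrophobic cavity would otherwise dry out, as its inner helices draw together and turn greasy side chains inward. Such a protein must be released and allowed to settle before its current is measured. Here the wall is a hydrogen-bonded barrel whose polar lining holds water, so that route to closure is absent. She should count N net charge crossings in time t, calculate I = Ne/t, where e is the elementary charge, and average over replicas.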